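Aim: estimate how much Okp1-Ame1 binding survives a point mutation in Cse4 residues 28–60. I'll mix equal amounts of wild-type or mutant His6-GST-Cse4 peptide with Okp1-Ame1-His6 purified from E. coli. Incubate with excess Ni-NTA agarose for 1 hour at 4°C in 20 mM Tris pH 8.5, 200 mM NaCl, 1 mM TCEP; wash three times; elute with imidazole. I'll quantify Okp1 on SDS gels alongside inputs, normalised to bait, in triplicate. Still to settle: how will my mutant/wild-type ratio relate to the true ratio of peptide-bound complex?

Follow Okp1 through the tube. It starts in a complex with Ame1-His6, and after mixing, some of that complex is bound to Cse4 peptide and some is free. When you add excess Ni-NTA, both pools are captured, because Ame1 carries its own His6 tag. Both survive the washes, both elute with imidazole, and both end up in the same Okp1 band. Even complex that releases the peptide during washing stays on the resin.

The bait is also captured through its own tag, so normalising to it just returns roughly the input proportions. Okp1-Ame1 might additionally stick to GST or agarose, but that would be minor beside near-complete capture through its tag.

Your mutant/wild-type ratio will therefore be close to 1 whatever the true ratio, even if the mutation abolishes binding. A no-bait control would show about as much Okp1 as the wild-type sample.

Use glutathione resin instead, so that only the bait is captured directly, and subtract a His6-GST-only background. Alternatively, remove the tag from Ame1 and keep Ni-NTA. Keep the washes brief and titrate to subsaturating concentrations, since saturation hides a weakened interaction and washing exaggerates the defect of a fast-dissociating mutant.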